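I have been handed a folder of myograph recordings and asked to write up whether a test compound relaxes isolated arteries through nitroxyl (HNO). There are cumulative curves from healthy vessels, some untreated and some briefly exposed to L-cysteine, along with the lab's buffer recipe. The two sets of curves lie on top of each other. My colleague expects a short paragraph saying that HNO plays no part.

Curves like these arise either because there is no HNO for cysteine to scavenge or because the scavenging test isn't working. In healthy rat mesenteric arteries without a chelator, 3 mM cysteine given minutes earlier can barely affect even Angeli's salt, a known HNO donor. EDTA brings the inhibition back. Copper may be oxidising HNO to NO, though that is unproven.

So I should read the recipe first. If it has no chelator and nobody ran a positive control, I will write "inconclusive" and give the composition. I can't borrow reassurance from diabetic vessels, where cysteine can work in that very same buffer.

Then I'll rerun everything in about 26 µM EDTA, with Angeli's salt alongside our compound in each group, both with and without 3 mM cysteine for five minutes. The EDTA evidence covers just one donor and vessel type, so that control must show inhibition here.

I'll accept either a lower pEC50 or a smaller maximum. Seeing that for both agents would favour HNO without proving it. Seeing it only for Angeli's salt would count against extracellular HNO.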